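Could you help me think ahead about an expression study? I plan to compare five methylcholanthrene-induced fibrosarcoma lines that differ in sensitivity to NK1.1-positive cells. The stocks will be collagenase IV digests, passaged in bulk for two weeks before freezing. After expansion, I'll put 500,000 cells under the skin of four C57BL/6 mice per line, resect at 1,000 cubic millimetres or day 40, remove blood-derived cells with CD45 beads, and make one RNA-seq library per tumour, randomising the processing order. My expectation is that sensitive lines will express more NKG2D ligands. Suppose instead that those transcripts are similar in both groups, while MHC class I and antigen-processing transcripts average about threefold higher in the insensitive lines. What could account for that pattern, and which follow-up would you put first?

NK cells weigh activating against inhibitory signals. With similar NKG2D ligands, more H-2Kb and H-2Db could protect a tumour through inhibitory Ly49 receptors and, by supplying peptide for Qa-1, through NKG2A. Similar ligand transcripts do not guarantee similar surface protein, however.

Could chance outgrowth of different clones produce the pattern? Each tumour starts from 500,000 bulk-passaged cells, and each line is sampled in four independent mice. Even if a few clones took over at random, that would mainly create scatter among a line's tumours. It is unlikely to raise a whole pathway threefold in step with sensitivity. Reproducible differences belong to the lines, which are your five units of comparison.

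The coordinated rise in class I and processing genes suggests a shared regulator, such as NLRC5 or interferon signalling. The insensitive lines may express this programme constitutively, respond more strongly to interferon-gamma, or encounter more of it in the mouse. Removing CD45-positive cells does not erase their earlier influence on tumour transcription.

The leading explanation is therefore class I-mediated inhibition of NK cells, which you could eventually test by deleting B2m in an insensitive line and comparing growth with and without NK1.1 depletion. First, though, I would stain all five cultured lines for H-2Kb, H-2Db, Qa-1 and NKG2D ligands, with and without interferon-gamma, to learn whether the difference reaches the surface and whether it is intrinsic or induced.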